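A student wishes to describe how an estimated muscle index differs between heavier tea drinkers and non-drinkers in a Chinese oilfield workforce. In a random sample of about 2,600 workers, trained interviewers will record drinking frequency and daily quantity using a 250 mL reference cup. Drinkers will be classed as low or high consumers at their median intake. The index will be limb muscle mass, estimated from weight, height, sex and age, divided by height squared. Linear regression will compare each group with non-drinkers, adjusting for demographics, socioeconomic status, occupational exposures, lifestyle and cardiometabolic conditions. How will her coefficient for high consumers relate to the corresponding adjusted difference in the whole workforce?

A regression fitted to a random sample estimates what the same regression would give in the population sampled. Her aim is descriptive, so the relevant target is the adjusted difference in this estimated index between high consumers and non-drinkers across the workforce, with the variables defined in the same way.

The median is an arbitrary dividing line, and a different line could give a different coefficient if the index varies with intake. It would then also define a different group of high consumers in the workforce, so the estimate and its target would change together. A mismatch would require her sample median to select a substantially different group from the workforce median. With about 2,600 randomly chosen workers, and presumably many hundreds of drinkers, the two should be close. The rule is also fixed in advance, without reference to the outcome, so it gives her no opportunity to choose a flattering cut-off. Stating the cut-off in millilitres per day tells readers which comparison she made.

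Her coefficient should therefore be an approximately unbiased estimate of the workforce's adjusted difference in the estimated muscle index between drinkers above the median intake and non-drinkers. It may fall a little above or below that value through sampling error, and its 95% confidence interval should cover the workforce value in about 95% of such samples.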